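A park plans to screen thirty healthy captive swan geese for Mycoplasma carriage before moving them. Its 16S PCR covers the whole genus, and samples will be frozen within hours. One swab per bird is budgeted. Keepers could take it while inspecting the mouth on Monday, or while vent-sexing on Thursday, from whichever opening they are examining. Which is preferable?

One might fear that an unusual host carries species the primers miss, but the assay is genus-wide.

The two appointments offer access to different tissues. Since microbes are unevenly distributed through a body, convenience can determine whether they are found at all, and a broad assay cannot make up for visiting the wrong tissue.

Monday supplies the throat and Thursday the cloaca. If these birds resemble other geese, whose mycoplasmas are associated with the cloaca and reproductive tract, Monday's results would wrongly clear most carriers.

Thursday is the better choice. Even in healthy wild geese, cloacal swabs find many carriers and throat swabs very few. For this captive species that remains an expectation, best checked by finding funds to swab both sites in several birds and comparing those positive at only one. For the main screen, keepers should insert a sterile synthetic swab 1–2 cm into the vent, rotate it against the lining, and freeze it in preservative at −20 °C or below, for testing alongside an internal amplification control.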